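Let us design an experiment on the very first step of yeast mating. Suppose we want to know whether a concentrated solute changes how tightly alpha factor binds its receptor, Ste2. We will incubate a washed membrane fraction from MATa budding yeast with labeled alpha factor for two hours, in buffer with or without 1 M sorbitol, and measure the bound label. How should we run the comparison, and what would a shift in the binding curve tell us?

Some of you will have noticed that pair of ingredients. Give growing MATa cells 1 M sorbitol together with 10 µM alpha factor, and roughly one in three is dead two hours later. In a crosstalk experiment, that can masquerade as a change in signaling. There you would default to 0.75 M KCl, count dead cells under the combined treatment, and check any red reporter against unstained cells that lack it.

Now look at what is in our tubes. We have washed membranes. The cells were broken before either ingredient arrived, so whatever causes that death, nothing here can die of it. We have no viability to measure and no reason to replace the solute we set out to study. This is an ordinary binding assay.

First, divide one membrane preparation among all the tubes, so that each gets the same amount of receptor. Keep that amount low enough that only a small fraction of the ligand is bound.

Second, set up a range of labeled pheromone concentrations in each buffer, holding temperature and pH constant. Make a matching series with a large excess of unlabeled pheromone to measure nonspecific binding.

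Third, confirm that binding has reached a plateau in both buffers by the time you sample, as you would in any equilibrium measurement.

Fourth, separate bound from free ligand by rapid filtration, measure the label, and subtract the nonspecific value.

Fifth, fit specific binding to B = Bmax × L / (Kd + L), where L is the free ligand concentration. Repeat with independent membrane preparations.

A reproducibly higher Kd in sorbitol means weaker binding in that solution. A lower Bmax means fewer available binding sites. So keep the sorbitol, fit both curves, and read the difference as an effect on binding.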